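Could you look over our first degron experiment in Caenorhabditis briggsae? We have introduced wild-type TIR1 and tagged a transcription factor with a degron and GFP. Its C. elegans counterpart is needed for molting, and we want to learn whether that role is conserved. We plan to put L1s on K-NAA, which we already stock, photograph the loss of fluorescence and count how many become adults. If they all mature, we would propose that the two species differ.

Add IAA as a separate treatment before proposing a species difference. In C. elegans, one target can give arrest on one auxin and none on the other. Neither is always stronger, and fading fluorescence does not tell you which to trust. Your apparent evolutionary change could therefore reflect the compound you stocked.

That evidence comes from a few C. elegans proteins, so first check that your TIR1-only C. briggsae parent tolerates each auxin at 4 mM. Then grow the parent and tagged line on 4 mM IAA, ethanol-matched medium, 4 mM K-NAA and unsupplemented medium. Stage at least 100 synchronized larvae per condition every day for four days, noting arrests and examining the gonads of any adults. Image several tissues after two hours or more of exposure.

Repeatable arrest with either compound, alongside healthy controls, shows a larval requirement, and you can then look for molting defects. A negative needs normal development and confirmed depletion with both. Back it with a null allele before arguing that the species have diverged.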